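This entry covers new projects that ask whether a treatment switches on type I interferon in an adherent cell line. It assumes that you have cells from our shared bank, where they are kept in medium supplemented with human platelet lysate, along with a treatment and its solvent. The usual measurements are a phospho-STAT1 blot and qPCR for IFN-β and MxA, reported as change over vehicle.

Our bank's supplement acts on the very pathway you are measuring. Platelet lysate can activate IRF3, IFN-β and MxA in glioblastoma cells, leaving vehicle wells stimulated. Evidence for other lines is lacking, so test yours.

1. After thawing, split cells between lysate and 10% fetal bovine serum (FBS) without heparin. Reducing lysate to 2.5% is no substitute, because signalling continues.
2. Give them two or three passages. Treat this as an estimate, since the washout time is unknown.
3. Harvest three independent, unstimulated cultures per medium at matched density and assay times, so that only the medium differs. Add FBS plus heparin if your lysate medium contains heparin.
4. Measure both transcripts, phospho-STAT1, total STAT1 and a loading control. Calibrate all 2^(−ΔΔCt) values to the FBS vehicle, because separate calibrators conceal a raised baseline.
5. Challenge with interferon and transfected poly(I:C) to show that quiet cells can still respond.
6. When the baseline holds low, bank the cells and work in one FBS lot for consistency. Return to lysate only if it proves equally quiet and similarly responsive.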